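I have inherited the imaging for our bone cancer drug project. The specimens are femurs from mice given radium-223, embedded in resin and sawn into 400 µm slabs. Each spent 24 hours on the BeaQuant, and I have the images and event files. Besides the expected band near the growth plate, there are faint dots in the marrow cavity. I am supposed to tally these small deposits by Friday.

Before tallying, I need to know whether those dots are radioactive. Resin may not have filled the marrow cavity, and in slabs thicker than about 100 µm, surface air pockets can produce weak spots in a gas detector. Could I reposition a slab and see what follows? No, the pockets would come along. Spectra will not settle it reliably either.

The timestamps should help. I will split each spot's events into 24 hourly bins, including the bright spots, and plot the fraction per bin. A climb over several hours followed by a plateau points to air, while an early burst that dies away points to dust or electronics.

My isotope fades too, though. With its 11.4-day half-life, it should lose only about 6% during the run, so true deposits should look nearly level within counting noise. Dots with too few events will stay unresolved.

I will look for voids beneath rising spots by electron microscopy, and report deposits, probable artifacts, and unresolved dots separately. Future slabs should be ground below 100 µm and blown clean.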